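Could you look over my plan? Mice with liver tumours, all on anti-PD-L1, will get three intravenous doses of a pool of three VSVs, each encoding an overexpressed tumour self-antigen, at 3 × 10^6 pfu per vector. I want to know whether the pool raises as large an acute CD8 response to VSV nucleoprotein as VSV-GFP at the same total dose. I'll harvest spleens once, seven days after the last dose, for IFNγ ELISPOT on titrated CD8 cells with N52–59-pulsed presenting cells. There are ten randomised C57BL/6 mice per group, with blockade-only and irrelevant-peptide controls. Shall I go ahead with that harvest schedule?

A single harvest works if both groups are sampled at a comparable stage of the response. CD8 responses to VSV generally peak about a week after priming, and neutralising antibody arising within days will blunt later doses. Depending on your spacing, seven days after the third injection may therefore fall somewhat past the peak. However, N52–59 is the dominant H-2Kb epitope in these mice, and even a severalfold contraction would leave it readily measurable. Both groups share the backbone and schedule, so there is little reason to expect very different timing.

Splitting the dose among three vectors does not dilute the antigen you are measuring. Every vector encodes nucleoprotein, so each group receives 9 × 10^6 pfu of nucleoprotein-expressing virus per injection. Responses to the self-antigens should be small beside the antiviral one because tolerance limits their precursors. If the inserts nevertheless reduce the nucleoprotein response through competition or slower replication, that is part of the difference you want to detect.

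Saturation could make unequal responses look alike. If five percent of CD8 cells respond, 100,000 cells would give 5,000 spots, far beyond counting, whereas a few thousand would give one or two hundred. Your titration deals with this, and supplying pulsed presenting cells keeps presentation from dwindling as the CD8 cells are diluted. The two controls cover background from blockade and nonspecific secretion.

Variation between tumour-bearing animals sets the resolution. Assuming a coefficient of variation near forty percent, ten mice per group would place the ratio of responses within about one and a half fold in either direction. That should reveal a halving, which is a useful scale for this question, while dividing the same animals between harvest dates would weaken the comparison.

Yes, go ahead with the single harvest seven days after the last dose. I am confident it suits the acute splenic comparison you describe.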